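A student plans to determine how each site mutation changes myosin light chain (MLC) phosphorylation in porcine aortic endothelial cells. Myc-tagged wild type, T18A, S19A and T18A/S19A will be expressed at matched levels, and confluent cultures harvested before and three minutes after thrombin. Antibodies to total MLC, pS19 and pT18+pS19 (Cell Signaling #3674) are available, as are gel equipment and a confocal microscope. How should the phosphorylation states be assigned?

Missing a brief response is the obvious worry, but three minutes coincides with the peak of di-phosphorylation. Less obvious is that reagents named for their behaviour in one setting will be used in another. A label records only the distinctions that were tested, and anything new that responds gets counted as the intended target. Thus the nematode promoter pgp-12, called excretory-cell-specific, also drives expression in other embryonic tissues, whose activity could be mistaken for that cell's.

The newcomer here is MLC carrying phosphate on T18 alone. It is uncommon in native lysates, but removing S19 leaves T18 available to kinases. Taking the antibody's name literally could mean reporting two phosphates where only one of the sites exists.

On immunoblots, #3674 does recognise this form, probably because it depends chiefly on pT18. Wild type and S19A give bands, whereas T18A and T18A/S19A do not. The student should therefore assign states by mobility, using 10% gels containing 30 μM Phos-tag and 60 μM MnCl2. Soak them for 30 minutes in transfer buffer with 2 mM EDTA, then 15 minutes without, and probe parallel blots with each antibody. From the bottom, bands carry zero, one and two phosphates. Validate any microscopy separately, because #3674 barely stains S19A cells even when T18 is phosphorylated.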